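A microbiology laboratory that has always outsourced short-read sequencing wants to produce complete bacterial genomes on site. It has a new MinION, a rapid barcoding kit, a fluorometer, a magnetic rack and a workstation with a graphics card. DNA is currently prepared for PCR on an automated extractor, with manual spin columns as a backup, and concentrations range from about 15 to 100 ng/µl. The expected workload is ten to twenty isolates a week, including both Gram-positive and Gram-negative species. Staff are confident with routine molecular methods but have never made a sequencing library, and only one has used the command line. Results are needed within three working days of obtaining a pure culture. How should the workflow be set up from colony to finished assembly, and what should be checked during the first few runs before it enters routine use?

Keep the automated extractor and run one weekly batch, with extraction and loading on day one, assembly on day two and day three for review or repeats.

Start from a fresh pure culture. Pretreat Gram-positives with 20 mg/ml lysozyme for 30 to 60 minutes at 37°C, adding lysostaphin for staphylococci. Quantify by fluorometer and use about 200 ng per isolate, concentrating weak extracts into water with beads. If the extractor is a Qiagen EZ1, its elution buffer may inhibit barcoding, so start with at most 2 µl per reaction, topped up with water, even if that gives only about 125 ng. Spin columns are an adequate backup.

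Barcode 12 to 16 isolates per R10.4.1 flow cell initially, increasing as yields allow. Sequence overnight or until each has at least 50 times coverage. Basecall with the super accuracy model, checking that the graphics card keeps pace. EPI2ME's wf-bacterial-genomes provides Flye assembly and Medaka polishing without the command line, while Autocycler is useful for stubborn genomes.

Practise priming on a spent flow cell, since air destroys pores, and begin with the lambda control. For the first three runs, include an extraction blank, a reference strain and isolates with existing short-read data. The eluate limit is uncertain for current kits and other buffers, so also barcode one extract at several volumes alongside a bead-cleaned aliquot. Look for at least 800 pores before loading, read N50 above about 5 kb, circular chromosomes of the expected size, no contamination and agreement on typing and resistance genes.

Check specifically for missing small plasmids and methylation-related base errors, and retain short reads for outbreak SNP analysis until accuracy is demonstrated. Then fix the software versions and acceptance criteria in the SOP.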